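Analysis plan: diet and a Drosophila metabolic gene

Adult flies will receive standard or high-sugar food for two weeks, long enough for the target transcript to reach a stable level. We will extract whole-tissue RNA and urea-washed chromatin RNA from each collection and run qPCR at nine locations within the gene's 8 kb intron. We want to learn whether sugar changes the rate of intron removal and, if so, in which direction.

The primary analysis will begin with standard-diet total RNA, normalized to genomic DNA for each primer pair. Diet ratios alone cannot give the direction, since total RNA includes lariats whose gradient opposes that of nascent transcripts. If this baseline decreases toward the 3' end, degradation is faster than elongation, and at constant speeds an increasing sugar/standard total RNA ratio will mean slower splicing. Otherwise we will allow for the gradients cancelling.

A flat chromatin ratio will not by itself establish an initiation-only effect. That reading can mislead in a long plant intron, which justifies checking in flies.

We will fit the two fractions simultaneously with S(x) = F × [(L − x)/v + 1/ks + f × x/kd]. Parameters are initiation (F), elongation (v, constrained by polymerase profiling), splicing (ks) and lariat degradation (kd), with position x and length L. The lariat fraction f will be 1 in total RNA and diet-independent in chromatin. Competing fits will omit chromatin lariats, estimate them, or permit diet-dependent kd.

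We will declare a direction when these fits match that of the spliced/unspliced ratio divided by mRNA half-life, measured on each diet.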